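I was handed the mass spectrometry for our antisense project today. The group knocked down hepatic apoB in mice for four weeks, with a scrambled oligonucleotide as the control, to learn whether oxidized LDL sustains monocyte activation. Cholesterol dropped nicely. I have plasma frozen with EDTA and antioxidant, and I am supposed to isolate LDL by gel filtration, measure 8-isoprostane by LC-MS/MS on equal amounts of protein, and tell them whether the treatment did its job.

The oxidized LDL in a plasma sample depends on both how much LDL is present and how oxidized it is. Cholesterol speaks to the first factor, and my equal-protein injections will give only the second. I need their product.

I will therefore record starting plasma volumes and column recovery, calculate LDL protein per mL, and multiply by 8-isoprostane per mg of that protein. Then I will divide by the scrambled-control mean. If LDL came out at 0.5 and oxidation at 2, exposure would be 1, despite the encouraging cholesterol.

Roughly that cancellation can happen when secretion is briefly blocked with the drug 4APP. The evidence is sparse and the cause unsettled, so I cannot assume it for a month of antisense. I will cross-check with an E06 blot for oxidized phospholipids, loaded by plasma volume.

I will report success only if the per-mL value falls further than replicate error and control spread explain. Otherwise, I will suggest limiting oxidation too, perhaps by giving both oligonucleotides to Nox2-deficient mice. Until then, unchanged monocytes cannot rule out oxidized LDL.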